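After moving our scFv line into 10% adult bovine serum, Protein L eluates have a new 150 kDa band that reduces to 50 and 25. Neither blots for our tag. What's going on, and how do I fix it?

That is almost certainly bovine IgG, with 50 kDa heavy and 25 kDa light chains. At 10%, adult serum contributes roughly 2 mg/mL, far more than FBS does. Binding charts list Protein L as not binding bovine IgG, but even slight retention or carryover shows at that load. To confirm, run unused complete medium over clean resin, or blot with anti-bovine IgG.

I'd tackle it in this order:

1. Remove the source by returning to FBS, ideally ultra-low IgG grade. Alternatively, grow the cells in serum, rinse twice, and collect in serum-free medium for 48 to 72 hours.
2. If you must keep adult serum, wash the column with 20 volumes of buffer containing 0.5 M NaCl. Exchange the neutralized eluate into PBS, pass it through Protein G and keep the flowthrough. IgG binds while your scFv, lacking an Fc, passes through. Check its recovery. Avoid Protein A, which binds bovine IgG1 less well and can capture VH3 scFvs. A purification step using your tag also works. For a His tag, neutralize and exchange the eluate into binding buffer before loading nickel resin.
3. Rescue existing eluates with the same Protein G step or on Superdex 75 or 200, which readily separates IgG from monomeric scFv.

Clean the Protein L resin as its manufacturer recommends before reuse. Judge the cleanup on a nonreducing gel, since light chain can hide beside your scFv after reduction. A remaining untagged band near 50 kDa may be bovine kappa dimer, which can escape Protein G but should be removed by tag purification. Remeasure concentrations because the IgG will have inflated your A280.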